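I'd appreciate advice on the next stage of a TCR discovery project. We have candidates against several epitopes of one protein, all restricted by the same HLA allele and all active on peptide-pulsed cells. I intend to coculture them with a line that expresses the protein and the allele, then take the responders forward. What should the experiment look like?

A quick shortlist from that line could wrongly omit every receptor against one of your epitopes. Too little antigen for a modest-avidity TCR, or an unfavorable cell background, looks just like inability to recognize processed protein. Responders against other epitopes won't warn you.

Build the panel before screening. Choose at least two unrelated cell types with the right HLA and full-length antigen containing your exact epitopes. Make sure expression differs, with one target high, and pair each type with antigen-negative cells. Measure cytokine and target survival across effector ratios of 1:1 to 1:50, counting receptor-positive cells.

Then interpret one epitope at a time. A target can count against a candidate only if another candidate for that epitope recognizes it specifically. When all fail, try both more antigen and a different cell type. Eliminate receptors that fire without antigen, rank the rest within epitopes, and confirm on the most physiological cells available.

This precaution comes from limited experience with the HBV epitope S172. Disagreement among your targets will show whether it matters for your protein.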